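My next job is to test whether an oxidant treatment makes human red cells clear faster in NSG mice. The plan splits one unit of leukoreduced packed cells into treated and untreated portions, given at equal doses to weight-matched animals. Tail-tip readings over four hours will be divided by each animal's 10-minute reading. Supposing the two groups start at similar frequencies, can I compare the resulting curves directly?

The thing to settle is whether my denominator is trustworthy. I would worry if we were injecting unwashed, leukocyte-enriched whole blood, since red cell frequencies in these mice can then climb for hours and carry normalized values past 100%. But our unit is leukoreduced packed cells, and those decline without rebound. A 10-minute baseline can detect oxidative damage when the groups are matched and start at similar frequencies, as supposed here.

So I will take the first bleed at 10 minutes in every mouse and calculate 100 × later frequency ÷ 10-minute frequency. I will compare the groups at the same later times, with each mouse as one replicate. The raw frequencies will go alongside, so readers can see how close the starting values are.

Some human cells will be gone before my first bleed, which is why the axis will say relative survival. My question concerns the difference between groups from that point on. I will run the plan as written and read a steeper fall in the treated group as faster clearance.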